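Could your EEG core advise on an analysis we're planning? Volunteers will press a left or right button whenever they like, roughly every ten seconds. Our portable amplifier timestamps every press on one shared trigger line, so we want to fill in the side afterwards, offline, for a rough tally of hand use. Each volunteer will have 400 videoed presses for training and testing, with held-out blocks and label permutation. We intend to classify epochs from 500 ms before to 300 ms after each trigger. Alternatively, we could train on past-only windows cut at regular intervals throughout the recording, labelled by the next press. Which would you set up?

Every press already has a timestamp, and the only missing information is its side. Because that will be filled in offline, the classifier can be given the same trigger-aligned epoch in use as it saw in training. Is there any reason to deny it the samples after the press?

There would be if the aim were to predict movement in real time, when neither the trigger nor the later signal is available. Past-only windows at regular intervals suit that problem. Here, with presses roughly ten seconds apart, many such windows would fall seconds before any strong lateralized activity, perhaps before the volunteer had chosen a hand. They would dilute the training data with weakly informative examples.

The interval from 500 ms before to 300 ms after the press instead captures lateralized motor preparation, changes in mu and beta rhythms, and sensory feedback from the finger. Might muscle activity or movement artefact contribute too? It might, and that would matter for a claim about cortical intention. For counting hand use, any signal that reliably identifies the side is useful.

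Could the accuracy be misleading? At this spacing, epochs lasting 800 ms will essentially never overlap, so training and test trials will not share samples. Held-out blocks guard against flattering results from slow drift and similar neighbouring trials, while label permutation provides a chance reference that reflects any hand preference. Video supplies independent labels, and 400 presses per volunteer is a reasonable amount for a simple two-class model.

A portable system may still decode some volunteers poorly, and misclassification can bias a count. The planned testing will show those errors directly for each person, however, and the goal is only a rough tally, so no additional experiment is called for.

I would set up the trigger-locked epochs from 500 ms before to 300 ms after each press, with the validation you have described.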